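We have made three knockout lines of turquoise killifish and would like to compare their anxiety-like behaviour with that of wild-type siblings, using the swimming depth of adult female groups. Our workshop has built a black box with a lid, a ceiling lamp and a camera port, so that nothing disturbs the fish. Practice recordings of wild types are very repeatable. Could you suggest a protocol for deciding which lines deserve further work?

Use the box for half of your recordings, and do the other half in the open room. A box shelters the fish, so a mutant that overreacts to exposure may lose even a severe bottom preference inside it. Other mutants may gather at the surface only when enclosed. Your repeatable wild types cannot settle the matter, because controls may swim alike in both places.

1. Assign every line and its siblings to both conditions. Use fresh groups for each, or counterbalance the order, and choose the number of groups from pilot variance.
2. For exposed sessions, put the transparent tank, uncovered, on a central table with a wide view. Ceiling light of about 400 lux and a light panel 40 cm behind the tank are reasonable starting points. Do not assume that lining the box in white would substitute.
3. For enclosed sessions, put that tank in the box with steady overhead light. Keep the water depth identical and the brightness as close as you can.
4. Let each group of ten settle for five minutes, then film from the side for ten.
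5. Calculate each group's average occupancy of the top, middle and bottom thirds.
6. With groups as replicates, estimate D = knockout mean − wild-type mean in each condition. Then estimate D(exposed) − D(enclosed) to test whether the setting changes the effect.

Keep any line with a convincing difference in either condition. Set one aside only when both intervals exclude a meaningful effect, and state the conditions tested. Follow up hits with an independent allele, a single-fish novel tank test and an endurance test for weakness. Do not label surface-dwelling as low anxiety, since its meaning is unknown.

This advice rests on one zebrafish gene family in one laboratory, and shelter has not been separated from lighting and background. For a quick check in killifish, watch their depth with the home tanks in covered and exposed positions.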